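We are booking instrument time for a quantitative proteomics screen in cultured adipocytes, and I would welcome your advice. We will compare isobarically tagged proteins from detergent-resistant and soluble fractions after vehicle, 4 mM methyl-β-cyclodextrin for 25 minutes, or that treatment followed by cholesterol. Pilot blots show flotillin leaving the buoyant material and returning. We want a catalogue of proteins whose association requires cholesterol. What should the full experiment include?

The customary design checks cholesterol alone and labels every rescued protein cholesterol-dependent, but neither observation tells you everything that was removed. A mild dose can shift proteins and reduce phosphatidylcholine and sphingolipids with no evident drop in bulk cholesterol. Rescue may reflect cholesterol standing in for those lipids. Your whole catalogue could inherit that mistake, so reserve instrument time for lipids first.

1. Add a fourth arm that recovers without cholesterol for as long as the rescue lasts. Grow parallel lipid plates for all arms in at least three independent runs.
2. Rinse and break the cells, spin out nuclei, and sediment detergent-free membranes at 100,000 × g for 60 minutes. Determine protein and cholesterol content. Blot total flotillin and key candidates so that disappearance is not mistaken for movement.
3. Extract with chloroform and methanol, then quantify phosphatidylcholine and sphingolipids in all four arms by mass spectrometry with standards.
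4. Work in lipid per milligram of protein, and obtain each class's fractional loss from 1 − treated/vehicle. Shares of the total can deceive, as one rises whenever another falls.
5. Proceed with fractionation even if cholesterol has not budged, without automatically increasing the dose. Score flotillin and each candidate as buoyant abundance divided by abundance across all fractions, accounting for how much of each fraction you analyzed.

Let the lipid results name the catalogue. A selective cholesterol decrease, with both cholesterol and protein distribution restored to baseline, supports your proposed label. Broader losses justify only "cyclodextrin-sensitive associations reversed by cholesterol loading." Inspect the rescue arm for surplus cholesterol or unreplaced lipids, either of which could signal compensation. Then retest leading hits after lowering cholesterol synthesis.

The evidence behind this concern is limited, and labs see different outcomes, so find out with a pilot lipid measurement in your adipocytes. Even then, an unchanged bulk value cannot exclude cholesterol loss from the plasma membrane alone.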